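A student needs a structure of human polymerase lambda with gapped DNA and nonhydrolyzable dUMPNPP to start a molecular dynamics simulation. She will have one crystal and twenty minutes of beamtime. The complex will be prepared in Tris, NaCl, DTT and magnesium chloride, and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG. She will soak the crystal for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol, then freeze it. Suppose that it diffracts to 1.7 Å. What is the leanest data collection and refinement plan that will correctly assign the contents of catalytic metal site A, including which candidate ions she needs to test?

With 150 mM magnesium in the soak, we'd be tempted to build magnesium and move on. Twenty-seven hours is ample for diffusion, and acetate binds too weakly to remove most of it. But site A is the weaker, more geometry-sensitive metal site, and both cacodylate and NaCl bring sodium, which can sit there while magnesium occupies site B. The soak favors magnesium without proving it, and a wrong charge would distort the simulation.

Na⁺ and Mg²⁺ each have ten electrons, so peak height and R factors won't separate them, and neither gives useful anomalous signal at ordinary wavelengths. Geometry can do it at 1.7 Å. We expect magnesium to be tightly octahedral with oxygen distances near 2.1 Å, and sodium to be nearer 2.4 Å, often with five or irregularly placed ligands. That difference exceeds our likely coordinate error, provided restraints don't impose the answer. Water or ammonium would instead make contacts around 2.8 Å.

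Nothing in the recipe supplies manganese or zinc, so edge scans would be a poor use of her twenty minutes. Appreciable contamination would reveal itself as excess density in the same dataset. Arsenic in cacodylate does increase absorption, but collecting just below its edge energy avoids most of that extra dose. Site B gives us an internal magnesium comparison, while intermediate distances at A would suggest mixed occupancy.

We'll collect one modest-dose 180–360° sweep near 1.08 Å, phase from a known polymerase lambda structure, and refine site A separately as Mg²⁺ and Na⁺, with metal distance restraints and metal–ligand repulsion off. We'll assign magnesium for octahedral coordination near 2.1 Å and sodium near 2.4 Å, reporting intermediate values as possibly mixed. Sodium is a real risk, and I'm fairly confident this will identify the dominant ion.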